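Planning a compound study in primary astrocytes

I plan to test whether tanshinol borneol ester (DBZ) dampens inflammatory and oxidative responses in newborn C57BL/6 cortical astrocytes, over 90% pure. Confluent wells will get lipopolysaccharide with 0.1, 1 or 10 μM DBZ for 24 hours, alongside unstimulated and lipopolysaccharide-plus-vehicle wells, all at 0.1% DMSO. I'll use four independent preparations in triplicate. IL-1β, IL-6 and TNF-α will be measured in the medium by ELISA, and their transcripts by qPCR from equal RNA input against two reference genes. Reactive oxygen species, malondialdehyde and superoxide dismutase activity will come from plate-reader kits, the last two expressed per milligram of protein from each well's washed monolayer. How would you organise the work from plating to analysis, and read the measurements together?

Cytokines and reactive oxygen species are read per well, so they would also fall if DBZ killed cells. However, substantial loss would show in the washed monolayer protein you already measure, and fewer cells would not itself lower normalised transcripts or malondialdehyde per milligram. Your design can therefore distinguish suppression from cell loss.

Plate each preparation at equal density, with parallel plates for RNA, lysates and reactive oxygen species. Randomise treatment positions and add DBZ with lipopolysaccharide at confluence. At 24 hours, clear and freeze the medium, wash the monolayers, and extract RNA or lyse for protein, malondialdehyde and superoxide dismutase. Read reactive oxygen species immediately in live cells.

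Average the triplicates, giving n = 4, and compare each dose with lipopolysaccharide plus vehicle using Dunnett's test, with preparation as a block. Analyse qPCR as ΔCt.

With protein and reference genes steady, dose-related falls in both cytokines and their transcripts indicate dampened inflammation. Lower reactive oxygen species and malondialdehyde, with preserved or increased superoxide dismutase activity, indicate reduced oxidative stress.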